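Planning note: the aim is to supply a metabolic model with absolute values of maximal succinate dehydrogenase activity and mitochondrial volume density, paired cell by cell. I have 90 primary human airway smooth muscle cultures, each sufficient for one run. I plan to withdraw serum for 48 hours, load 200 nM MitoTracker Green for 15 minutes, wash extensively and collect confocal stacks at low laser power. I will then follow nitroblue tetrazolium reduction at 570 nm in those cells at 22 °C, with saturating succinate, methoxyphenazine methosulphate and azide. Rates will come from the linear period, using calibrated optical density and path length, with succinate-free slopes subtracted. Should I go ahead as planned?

For these rates to be absolute maxima, the assay must report succinate dehydrogenase faithfully, and the enzyme must be unchanged by the preceding imaging. Much of the first requirement is met. Methoxyphenazine methosulphate carries electrons to the tetrazolium, azide blocks their loss through cytochrome oxidase, and succinate-free slopes remove background. Succinate is stated to be saturating, and calibrated linear rates are usable provided the model treats them as values at 22 °C in serum-deprived cells.

The second requirement is weaker. Low laser power limits photodamage, and washing removes free dye. However, MitoTracker Green carries chloromethyl groups that react covalently with protein thiols, and succinate dehydrogenase has a thiol near its active site whose modification inactivates it. Although 200 nM sounds negligible, a lipophilic cation concentrated a hundredfold to a thousandfold would reach roughly 20–200 µM in the matrix, which the catalytic subunit faces. Washing would not reverse any resulting alkylation.

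A partly inactivated enzyme population would still give linear, succinate-dependent slopes. Since every cell is labelled, nothing in the design would expose the loss, and the model would inherit a low maximum. Whether this dye appreciably attacks that thiol within 15 minutes is a chemical conjecture, but it is cheap to test compared with losing 90 single-use cultures.

The volume measurement has its own scale problem. Mitochondrial tubules are about as thin as, or thinner than, confocal axial resolution, so thresholded stacks tend to inflate their volume. This can be addressed during analysis by deconvolving and calibrating segmentation against fluorescent beads of known size, whereas lost enzyme activity cannot be reconstructed afterwards.

The risk of an undetectable downward bias in activity justifies delaying the full series. First compare dye-loaded, imaged cells with vehicle-treated, unimaged cells, using spare matched cultures or a few of the 90. If rates agree within the model's tolerance, proceed with bead-calibrated volumes. If they differ, reduce loading or change the label until they agree.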